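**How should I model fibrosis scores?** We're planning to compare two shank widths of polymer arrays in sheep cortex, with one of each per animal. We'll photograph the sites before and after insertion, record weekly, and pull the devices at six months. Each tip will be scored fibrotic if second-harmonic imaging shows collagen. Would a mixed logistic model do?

**Best answer:** Your outcome equates having a marker with being one kind of thing. Any other carrier gets misfiled, and statistics won't reveal it. Cytometrists who treat all CD14-positive liver cells as monocytes, for example, discard true T cells.

Your other carrier is normal pia. If wider shanks snag more of it, they'll falsely appear to cause more scarring.

Pia pulled out with a device can cover the tips of human arrays, so check whether it does on yours. Before cleaning, trace vessels from the tip side and mirror them onto the pre-insertion photograph. Shared paths indicate pia, and large late-session spikes there favour displacement over failed insertion. Remove that tissue from the fibrosis scores. Then fit your model, with arrays nested in sheep, both including and omitting unresolved tips.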